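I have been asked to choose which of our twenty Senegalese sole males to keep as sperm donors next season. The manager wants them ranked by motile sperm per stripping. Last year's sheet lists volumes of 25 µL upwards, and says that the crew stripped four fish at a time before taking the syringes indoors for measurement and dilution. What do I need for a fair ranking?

That routine would partly rank waiting times. I cannot realistically keep urine out of sole milt, and it appears to activate sperm early, so even minutes undiluted cost motility and storage life.

I will preload each syringe with 100 µL of modified Leibovitz extender, right to the tip, and draw every drop straight in, urine and all, mixing gently. Afterwards I will subtract the preload to get milt volume, top up to four parts extender per part milt, and chill. Then I can promptly compare diluted volume × concentration × motile fraction.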